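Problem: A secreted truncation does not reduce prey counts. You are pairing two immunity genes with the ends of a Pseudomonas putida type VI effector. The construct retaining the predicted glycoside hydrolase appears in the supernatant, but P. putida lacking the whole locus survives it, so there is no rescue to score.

Change the prey species before calling the domain inactive. Kin can resist a delivered, functional domain even without immunity, hiding the whole pair. Choose a species, such as laboratory E. coli, that you have confirmed is harmed by periplasmic expression of the domain. Deliver each truncation from an attacker that still secretes Hcp but lacks its other antibacterial effectors, whose killing would obscure yours. Compare prey carrying neither, either or both immunity genes, and assign the gene that alone protects. How often kin resist is unknown, so run both species together.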